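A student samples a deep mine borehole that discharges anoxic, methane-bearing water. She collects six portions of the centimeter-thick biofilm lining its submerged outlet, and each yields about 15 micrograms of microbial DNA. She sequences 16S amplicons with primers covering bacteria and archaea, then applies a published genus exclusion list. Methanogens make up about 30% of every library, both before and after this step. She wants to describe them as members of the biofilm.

**When can methanogens that pass such a filter mislead?**

They can mislead when sample DNA is scarce. Methanogens occur in extraction blanks, yet lists built from bacterial surveys miss them. Residence then requires sequenced controls that detect archaea, however suitable the chemistry.

**Does that concern apply here?**

It does not. Each extraction yielded micrograms of microbial DNA, so trace background could not plausibly supply 30% of the reads.

**What should she report?**

She should report methanogens as abundant biofilm members, giving their read percentages in the usual way.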